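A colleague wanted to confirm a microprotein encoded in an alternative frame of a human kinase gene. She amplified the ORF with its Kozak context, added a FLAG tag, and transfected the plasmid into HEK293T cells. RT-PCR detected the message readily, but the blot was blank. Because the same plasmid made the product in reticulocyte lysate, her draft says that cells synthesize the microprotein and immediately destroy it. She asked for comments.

The draft's conclusion is premature, because the cells may hardly be making it. An internal start can rely on native sequence far upstream of the Kozak motif, and without that sequence scanning ribosomes may pass it by. The lysate offers no reassurance. A native leader can help substantially after DNA transfection, help less after mRNA transfection, and actually lower output in an extract.

She should add two plasmids, keeping the tag and 3′ end unchanged. The first restores everything back to the transcript's 5′ end, which can pay off despite the extra AUGs. The second has those AUGs mutated and is the better bet for yield. She should then compare protein and mRNA from all three in HEK293T cells, run the lysate product as a size marker, and verify any band by mutating the microprotein's start codon.

A band that appears at comparable mRNA levels would show that her original construct limited synthesis. How often this happens is unknown, but she needs that comparison before making a claim about degradation.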